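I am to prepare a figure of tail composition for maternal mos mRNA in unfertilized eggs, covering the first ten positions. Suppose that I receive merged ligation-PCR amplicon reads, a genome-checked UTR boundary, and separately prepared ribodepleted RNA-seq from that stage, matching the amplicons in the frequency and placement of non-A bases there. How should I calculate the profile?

Counting many reads from one library gives me pause, since they all inherit its biases. A pattern can look certain merely because the method never varied. Amplicons can even show uridine level with adenosine at the tail's start when other methods find little.

To mislead me, though, the pattern would have to depend on that preparation. Here a library made without adapter-anchored, gene-specific PCR gives the same answer for the same transcript, stage and positions. That is the independent confirmation that reanalysis could never supply.

So ordinary tabulation will do. At each position I'll divide each base's count by the number of tails reaching that far, then plot the fractions with counts for each method.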